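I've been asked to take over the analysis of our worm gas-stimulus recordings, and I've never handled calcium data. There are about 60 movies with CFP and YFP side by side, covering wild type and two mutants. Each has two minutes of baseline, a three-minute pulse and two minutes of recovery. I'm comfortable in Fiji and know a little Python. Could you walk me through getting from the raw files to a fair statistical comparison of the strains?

I'd extract YFP/CFP ratios in Fiji, then compare one number per worm for each response phase in Python.

- Import with Bio-Formats, check frame and stimulus timing, and blind the filenames.
- Split the halves, align them, and track the neuron with TrackMate, using matching regions in both channels.
- Subtract each channel's background and divide YFP by CFP. Real responses usually move the channels oppositely, so inspect parallel jumps for motion.
- Calculate (R − R0)/R0, where R0 averages the last 30 seconds of baseline. Check for bleaching drift and baseline brightness, since a mutation can dim the sensor and bury responses in noise.
- Before unblinding, fix your exclusions and response windows, such as the 30 seconds after gas onset, before offset and after offset. Score each separately, since a dip and a later rise can cancel. Measure the offset response from just before offset.
- Compare window means using a linear model with strain and recording day, Holm-correcting the comparisons with wild type across both mutants and all windows.

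Plot every worm, and try five movies by hand before automating.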